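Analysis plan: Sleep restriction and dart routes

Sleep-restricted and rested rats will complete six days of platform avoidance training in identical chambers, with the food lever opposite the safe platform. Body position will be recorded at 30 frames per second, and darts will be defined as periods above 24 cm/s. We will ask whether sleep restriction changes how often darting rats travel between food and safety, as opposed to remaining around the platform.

Darts are usually labeled by the zones occupied while speed exceeds threshold, but that interval can omit a trip's slower departure and arrival, making a crossing look like platform activity. We will therefore label each dart as platform, lever, both or neither, then relabel it with 1 s of track added on each side. We will report both group comparisons and base conclusions about travel on the extended tracks. Because evidence for this window length is limited, we will check it against video and repeat with 0.5 s and 2 s.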